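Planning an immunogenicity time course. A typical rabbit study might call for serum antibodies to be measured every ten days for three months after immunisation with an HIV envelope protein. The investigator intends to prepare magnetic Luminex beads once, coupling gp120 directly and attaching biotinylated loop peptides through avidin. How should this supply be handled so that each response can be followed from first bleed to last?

Coated beads kept for weeks at 4°C can gain or lose signal, imitating a changing response, and biotinylated antigens are especially variable. The first measure to try is freezing single-use aliquots at −80°C directly after coupling, in PBS (pH 7.4) supplemented with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. The beads withstand one thaw, although lasting protection must be checked. Titrate freshly thawed control serum on frozen and refrigerated portions after one day and after four to six weeks, when newly prepared beads provide the benchmark. Continue with whichever portion better preserves its signal.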